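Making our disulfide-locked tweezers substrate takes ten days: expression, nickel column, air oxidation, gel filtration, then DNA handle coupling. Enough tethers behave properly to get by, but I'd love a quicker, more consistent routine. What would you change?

I'd replace the air oxidation first, since its dependence on trace metals and aeration makes it slow and variable. Try 5 to 10 µM protein at pH 8 with 2 mM oxidized and 0.5 mM reduced glutathione overnight, which also lets wrong disulfides reshuffle.

- On days 1 and 2, grow and express.
- On day 3, run the nickel column, desalt and oxidize.
- On day 4, gel filter and couple to short oligos.
- On day 5, anneal or ligate premade long handles and test tethers.

For exposed cysteines, 0.1 mM copper phenanthroline for 15 minutes, quenched with 5 mM EDTA, is faster. Buried pairs can resist even peroxide alone, and may need 1 to 2 M guanidine during oxidation, or 1 mM CuCl₂ with 0.3% hydrogen peroxide overnight without EDTA or reductant. The latter may not suit every fold, so check intact mass for damage. SHuffle or CyDisCo expression may eliminate the step.

If your handles also attach through cysteines, scrambling could explain the bad tethers. Provided your lock is buried, 20 mM TCEP for 30 to 60 minutes on ice before gel filtration should free just the attachment thiols. Otherwise, switching to ybbR tags with Sfp and CoA oligos is worth the cloning.

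Run one oxidation time course beside your current prep, labelling with PEG-maleimide in SDS so that reduced protein shifts on a nonreducing gel. Aim for over 90% oxidized monomer. If your current prep already passes, concentrate on the handles.

Finally, flash freeze single-use aliquots of the conjugate in 10% glycerol, because one good batch can supply months of pulling.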